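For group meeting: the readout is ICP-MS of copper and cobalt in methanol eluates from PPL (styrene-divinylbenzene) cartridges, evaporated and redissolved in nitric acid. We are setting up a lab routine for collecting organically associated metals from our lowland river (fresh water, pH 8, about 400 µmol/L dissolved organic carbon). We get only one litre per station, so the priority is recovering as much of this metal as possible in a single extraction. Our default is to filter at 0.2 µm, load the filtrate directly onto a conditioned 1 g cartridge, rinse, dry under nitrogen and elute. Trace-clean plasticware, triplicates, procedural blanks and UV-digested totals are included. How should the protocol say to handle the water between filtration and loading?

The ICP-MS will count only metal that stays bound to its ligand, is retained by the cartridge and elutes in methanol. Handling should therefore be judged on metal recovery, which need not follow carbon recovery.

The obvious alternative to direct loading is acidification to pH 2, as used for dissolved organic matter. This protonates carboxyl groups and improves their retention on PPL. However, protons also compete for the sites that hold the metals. Each option thus loses metal, and what matters is whether more escapes as ions released at pH 2 or as intact, charged complexes at pH 8. Humic material is strongly ionised at river pH, so the second loss could be very large on a hydrophobic sorbent.

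That argument makes acidification a serious candidate, but cannot establish that it wins. It is an empirical matter that, in fresh water, it usually does. Several times more organic matter stays on the cartridge, and enough metal remains with it to give roughly twice the copper and about four times the cobalt. Those sizes are approximate and need not hold for every river, so a single side-by-side extraction of surplus water at the two pH values is worthwhile while the routine is being set up.

The extra retained material will fit, since a litre supplies only 0.4 mmol of carbon to a gram of sorbent. Even with acid, most of the metal in the UV-digested totals may go uncollected, and the extract remains an operationally defined fraction.

With one litre and yield as the priority, the default should change. The protocol should read: "Bring the 0.2 µm filtrate to pH 2 with trace-metal-grade HCl, then load it slowly onto the conditioned cartridge."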